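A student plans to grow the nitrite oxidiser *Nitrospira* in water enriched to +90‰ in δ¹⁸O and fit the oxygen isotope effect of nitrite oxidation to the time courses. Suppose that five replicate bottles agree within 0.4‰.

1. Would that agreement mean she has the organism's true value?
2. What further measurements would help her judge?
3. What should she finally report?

1. Such estimates come from a model dividing isotope changes between reaction and exchange with water, so replicates can share an error. Agreement shows only repeatability. In dense Scalindua anammox cultures, fitted oxygen effects drift with water δ¹⁸O, a risk to check in *Nitrospira*.

2. She should split each culture across about four graded waters, fit bottles separately with an exchange term, and plot estimates against water δ¹⁸O. This exposes drift without correcting it.

3. She should pool only precise, agreeing estimates that do not just repeat their priors, and otherwise report each water, carrying the range as uncertainty.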